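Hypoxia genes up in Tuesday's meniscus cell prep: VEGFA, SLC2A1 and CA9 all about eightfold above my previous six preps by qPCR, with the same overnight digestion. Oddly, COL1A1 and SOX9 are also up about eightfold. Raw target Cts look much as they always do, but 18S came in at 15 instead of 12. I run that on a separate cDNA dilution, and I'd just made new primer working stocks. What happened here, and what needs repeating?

Your 18S measurement has almost certainly shifted, and there's no evidence here of hypoxia. Three cycles is eightfold, so a late reference inflates every target equally, including COL1A1 and SOX9. Normal target Cts suggest the cells, RNA and reverse transcription were fine.

The likely causes, in order, are:

1. The separate 18S dilution was wrong. An extra tenfold step costs 3.3 cycles, close to what you saw. Remake it from the original cDNA, pipetting at least 2 µL per transfer.
2. The new 18S primer working stock is too dilute or incorrectly mixed. Remake it from the master stocks, particularly if the curves plateau low or the melt peak has changed.
3. The automatic baseline or threshold changed, which can happen with such an early signal. Reanalyze with your previous settings before pipetting anything.

To separate the first two, run 18S on Tuesday's dilution, a fresh dilution and a previous good cDNA, each with current and remade primers, plus no-template controls. If only Tuesday's dilution is late, that's your error. If everything is late with the current primers, replace them.

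Only the 18S qPCR needs repeating, and then you can renormalize. If it stays at 15, run RPLP0 or another stable reference across all seven preps. That's worth adding anyway, because it can use the same dilution as your targets.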